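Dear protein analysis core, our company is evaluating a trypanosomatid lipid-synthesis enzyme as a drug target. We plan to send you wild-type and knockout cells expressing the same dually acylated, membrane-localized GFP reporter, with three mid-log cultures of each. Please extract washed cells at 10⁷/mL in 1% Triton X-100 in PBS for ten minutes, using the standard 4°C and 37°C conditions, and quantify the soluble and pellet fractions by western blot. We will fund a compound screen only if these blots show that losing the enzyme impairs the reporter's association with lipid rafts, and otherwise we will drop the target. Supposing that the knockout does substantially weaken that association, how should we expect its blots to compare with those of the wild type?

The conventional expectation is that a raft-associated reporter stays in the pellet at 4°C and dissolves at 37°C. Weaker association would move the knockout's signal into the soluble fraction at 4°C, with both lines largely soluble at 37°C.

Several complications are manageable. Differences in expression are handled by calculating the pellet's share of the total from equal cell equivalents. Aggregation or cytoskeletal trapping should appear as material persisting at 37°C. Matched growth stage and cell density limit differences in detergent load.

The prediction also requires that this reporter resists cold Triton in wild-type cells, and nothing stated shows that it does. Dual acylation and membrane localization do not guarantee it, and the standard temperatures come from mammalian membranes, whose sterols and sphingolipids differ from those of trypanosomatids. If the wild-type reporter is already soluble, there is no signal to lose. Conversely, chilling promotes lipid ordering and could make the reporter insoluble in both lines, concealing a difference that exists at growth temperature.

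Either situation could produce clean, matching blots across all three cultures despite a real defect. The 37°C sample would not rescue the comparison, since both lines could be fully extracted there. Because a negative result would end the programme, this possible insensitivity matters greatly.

Does substantial weakening have to cross either threshold? It does not. The reporter need only retain enough association to survive the most permissive condition, while even normal association gives way under the harshest. A difference in strength should be most visible between them, where the wild type is just beginning to dissolve.

The expectation is therefore that the two strains may well look alike, mostly pelleted at 4°C and mostly soluble at 37°C. A severe defect could show in the cold, so confidence in that exact pattern is moderate. Confidence is high that matching blots would not justify dropping the target.

The request should include an intermediate extraction, starting near the midpoint at 20°C. Because the transition cannot be located by argument, a short pilot on wild-type cells should identify a temperature at which most reporter still pellets but some is released. All three cultures of each strain should then be extracted for ten minutes at that controlled temperature, alongside the standard pair. A weakened association should give a smaller pellet share in the knockout there, and the funding decision should rest on that comparison.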